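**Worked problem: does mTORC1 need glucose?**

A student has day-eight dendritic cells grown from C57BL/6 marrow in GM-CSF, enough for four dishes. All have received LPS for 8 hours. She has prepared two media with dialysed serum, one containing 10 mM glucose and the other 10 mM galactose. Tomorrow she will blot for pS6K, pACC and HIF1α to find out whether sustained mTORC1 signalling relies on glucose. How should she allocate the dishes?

The essential dish needs a third medium, containing 0–2 mM glucose without another sugar. After washing, she should give the remaining dishes glucose, galactose, and glucose plus 20 nM rapamycin, then lyse all four about 20 hours later.

Galactose cannot stand in for deprivation. It lets these cells make their ATP by respiration, so AMPK never restrains mTORC1, although HIF1α disappears anyway. She should therefore judge dependence from the low-glucose dish, checking that its cells are alive and looking for stronger pACC alongside pS6K that fades towards the rapamycin level.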